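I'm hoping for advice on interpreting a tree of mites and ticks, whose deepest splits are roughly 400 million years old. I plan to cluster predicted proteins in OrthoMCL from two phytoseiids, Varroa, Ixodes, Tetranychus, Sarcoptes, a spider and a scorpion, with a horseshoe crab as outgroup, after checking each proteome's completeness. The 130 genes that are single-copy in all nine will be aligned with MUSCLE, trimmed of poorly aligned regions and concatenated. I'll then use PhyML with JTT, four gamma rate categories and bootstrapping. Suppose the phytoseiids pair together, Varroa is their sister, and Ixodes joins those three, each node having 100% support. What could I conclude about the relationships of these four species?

Let's walk the proteins through each step and see what else happens to them. OrthoMCL and the single-copy rule select orthologues, but also favour conserved housekeeping genes and may admit an occasional hidden paralogue. Could that selection dictate our tree? We probably retain tens of thousands of residues, and many genes would have to favour the same wrong branching. That is plausible across very short internal branches, but the branches defining phytoseiids and uniting them with Varroa should be substantial. Another gene set would very likely give the same result.

MUSCLE can force unrelated residues together, although trimming removes the worst cases at the cost of some signal. Concatenation hides disagreement among genes, so 100% support doesn't mean that every gene agrees. Neither effect is likely to invent these three nodes.

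JTT then imposes one substitution pattern everywhere, with gamma categories adjusting only rates, so long branches can attract. We would worry about that when placing the fast-evolving Tetranychus and Sarcoptes relative to the other arachnids. It is a poor explanation for our four species, whose arrangement also matches their morphological classification.

We can conclude that, among the species sampled, the two phytoseiids are closest relatives, Varroa is their sister within Mesostigmata, and Ixodes is sister to those three, consistent with Parasitiformes. These three mites are therefore closer to the tick than to Tetranychus or Sarcoptes. Those nodes don't establish whether all mites and ticks form a single clade.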